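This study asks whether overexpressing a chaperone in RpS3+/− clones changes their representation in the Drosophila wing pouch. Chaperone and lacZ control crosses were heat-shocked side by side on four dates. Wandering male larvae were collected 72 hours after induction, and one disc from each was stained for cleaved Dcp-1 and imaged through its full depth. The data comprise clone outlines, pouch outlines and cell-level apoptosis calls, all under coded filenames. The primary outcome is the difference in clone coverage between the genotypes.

The usual analysis compares all discs of one genotype with all discs of the other, and it can mislead when samples contain both sexes. Minute coverage is substantially lower in males, so unequal sex ratios can pass for a genotype effect. Every larva here is male, so that problem cannot arise and the usual analysis will be used.

Coverage will be calculated for each disc as clone area within the pouch divided by pouch area. We will compare genotypes with heat-shock date as a blocking factor and report the estimated difference with its 95% confidence interval. Each larva contributes one observation. No sex term or further collection is needed.

As a secondary outcome, we will compare the apoptotic fraction of loser cells within 8 µm of wild-type neighbours, and separately in clone centres. Higher coverage with reduced border death will be read as support for less competitive killing, whereas higher coverage alone will suggest a growth effect. Filenames will be decoded once measurements are final, and conclusions will apply to males.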